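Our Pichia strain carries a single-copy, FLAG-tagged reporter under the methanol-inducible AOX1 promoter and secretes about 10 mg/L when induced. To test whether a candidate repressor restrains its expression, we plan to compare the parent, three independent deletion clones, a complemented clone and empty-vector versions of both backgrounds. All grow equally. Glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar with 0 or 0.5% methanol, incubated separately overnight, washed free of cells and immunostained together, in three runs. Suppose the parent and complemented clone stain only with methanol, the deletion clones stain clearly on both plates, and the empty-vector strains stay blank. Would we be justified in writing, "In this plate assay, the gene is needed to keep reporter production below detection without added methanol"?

The sentence requires that the stain represent the reporter, that the difference be attributable to the gene, and that the parent's blank result be meaningful.

The first concern is that deletion could cause cells to stick to the membrane or release something that binds the antibody. Either would also produce staining in the empty-vector deletion strain, which stays blank. A secondary mutation or altered reporter copy number is likewise a poor explanation when three independent clones agree and complementation restores the parental pattern.

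The parent's negative result also holds up. It stains with methanol, so it can produce and secrete detectable reporter. Equal growth, joint staining and three runs weigh against differences in biomass or processing, while separate incubation addresses methanol vapour passing between plates.

The least secure assumption is that the zero-methanol plate is wholly non-inducing. Complex medium is undefined, and carried-over glycerol will decline overnight, so the patches may experience carbon limitation or trace inducers. That would matter for a claim about repression on glycerol or complete independence from methanol. However, the parent and complemented clone face the same conditions, and the sentence says only "in this plate assay" and "without added methanol."

Could the deletion merely release reporter that the parent makes but retains? The parent demonstrably secretes this protein, so a large hidden pool confined to uninduced cells is a strained explanation. Effects on secretion or stability could contribute to the yield, but the wording claims neither direct promoter repression nor zero expression in the parent. Nor does it compare induced and uninduced amounts, so membrane saturation would not undermine it.

Given the supposed results, the conclusion stays within the evidence, and you would be justified in writing the sentence as it stands.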